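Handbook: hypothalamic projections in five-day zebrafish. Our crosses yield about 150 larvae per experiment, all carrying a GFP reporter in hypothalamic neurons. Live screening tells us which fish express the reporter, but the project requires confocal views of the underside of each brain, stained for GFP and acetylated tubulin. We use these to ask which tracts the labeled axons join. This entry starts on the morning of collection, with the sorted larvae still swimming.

The eyes, jaw and gills block the view at this age. Removing them by hand after paraformaldehyde fixation takes roughly five minutes per larva, or over twelve hours per experiment, so release the brains together instead.

1. Anesthetize the larvae and fix them overnight at 4°C in 2% trichloroacetic acid (TCA) in PBST (PBS with 1% Triton X-100). This choice matters most. TCA precipitates proteins without cross-linking them, which probably keeps connective tissue digestible. Paraformaldehyde-fixed fish cannot be assumed to work.
2. Wash several times in PBST to remove the acid.
3. Rock in 1 mg/mL collagenase in PBS for 10–20 minutes to loosen the tissues. Watch throughout.
4. Wash several times in PBST as soon as bodies start separating, or at 20 minutes, because further digestion risks fragmenting the brains.
5. Swirl gently in a Petri dish of PBST to break up the bodies. Collect the brains, which often keep their spinal cords.
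6. Block for one hour in PBST with 5% normal goat serum and 2% bovine serum albumin to reduce background. Methanol and proteinase K are unnecessary.
7. Apply anti-GFP and anti-acetylated tubulin, initially at 1:1,000, overnight at 4°C. Wash, then apply secondaries at 1:500 overnight at 4°C. Anti-GFP is essential because native fluorescence is unreliable after TCA.
8. Mount in PBS in a well cut from layered electrical tape, at a depth that lets the sliding coverslip roll each brain ventral side up.

Recovery has not been quantified, and the best enzyme type and temperature are unsettled. First try 10, 15 and 20 minutes at room temperature on spare fish, counting intact brains per starting larva and checking that stained tracts are continuous.

TCA blurs bright-field anatomy and harms some antigens, so test any additional antibody against paraformaldehyde-fixed controls.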